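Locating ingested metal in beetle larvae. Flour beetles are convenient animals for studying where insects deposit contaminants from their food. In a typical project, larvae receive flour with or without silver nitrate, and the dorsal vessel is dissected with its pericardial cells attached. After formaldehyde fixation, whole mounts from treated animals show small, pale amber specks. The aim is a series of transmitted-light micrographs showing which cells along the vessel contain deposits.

Most people would first adjust the condenser and raise the image contrast, perhaps also shielding the slides because silver is sensitive to light. Yet pale specks remain easy to miss, and loaded cells may be mapped as empty. The more useful move may be to darken the deposits themselves. A short UV exposure makes yellowish silver inclusions permanently brown in fixed Drosophila garland cells, probably by reducing silver compounds to the metal. That observation is qualitative and comes from another insect, so begin with a pilot.

1. Let the mercury lamp warm up, and select the objective you will use for photography.
2. Photograph a spare treated specimen in brightfield. Illuminate it through the DAPI cube, taking new pictures when the total exposure reaches 5, 10, 20 and 40 seconds.
3. Choose the shortest exposure after which the specks get no darker. About 10 seconds has served for fly cells with a 100 W lamp. If nothing changes, do not assume the treatment helps in beetles.
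4. Apply the chosen exposure to a specimen from plain flour. Brown granules there would mean that colour alone cannot identify silver.
5. Set the camera on a treated specimen that has already been darkened, and lock the settings.
6. Record any fluorescent labels with matched exposures before they can be bleached. Find fields by transmitted light, since browsing under UV gives uncontrolled doses.
7. Give each field the timed exposure, whether or not it shows specks. This equal treatment is what makes the map trustworthy. Leave the objective, lamp attenuation and fluorescence field diaphragm untouched, and space fields so that the illuminated patches do not overlap.
8. Close the shutter, photograph several depths in brightfield and merge them by focus stacking.

Report where deposits occur, together with the exposure used. Their shade has not been validated as a measure of how much silver they hold.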